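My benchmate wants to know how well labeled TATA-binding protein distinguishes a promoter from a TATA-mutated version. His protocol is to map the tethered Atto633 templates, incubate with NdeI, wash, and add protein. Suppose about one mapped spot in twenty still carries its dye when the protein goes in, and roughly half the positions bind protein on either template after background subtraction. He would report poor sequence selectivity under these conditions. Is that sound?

Only about 5% of his templates still have a dye when they meet the protein, while about 50% bind it. That gap decides the review.

Similar signals on promoter and mutant deserve suspicion when both keep their mapping dye. A dye can attract labeled protein, as Atto633 appears to do with TFIID carrying Atto565-Tris-NTA, and background measured away from the DNA cannot correct for it. With the dye present, signal on the mutant could mean either dye sticking or real binding.

Here the digest has already taken nearly all of it away. Even if every remaining dye captured a protein, that would explain only about a tenth of the occupied positions. Surface sticking has been subtracted too, so the bulk of the signal reflects protein on DNA, and the mutation makes little difference to it.

He should calculate each bound fraction from the saved positions as planned, give the protein concentration and incubation time, and report that TATA-binding protein discriminates poorly between these sequences in his assay.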